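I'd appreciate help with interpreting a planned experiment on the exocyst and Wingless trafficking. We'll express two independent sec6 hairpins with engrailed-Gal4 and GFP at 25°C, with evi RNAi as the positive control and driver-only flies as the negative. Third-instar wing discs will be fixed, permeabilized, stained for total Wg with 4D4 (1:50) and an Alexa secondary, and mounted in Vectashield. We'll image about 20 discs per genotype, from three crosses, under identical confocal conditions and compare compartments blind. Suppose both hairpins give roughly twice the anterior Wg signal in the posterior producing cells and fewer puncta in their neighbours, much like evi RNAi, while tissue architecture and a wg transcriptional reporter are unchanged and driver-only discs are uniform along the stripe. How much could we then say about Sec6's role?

Total Wg staining with a compartment comparison is well established in the third-instar wing disc itself. It relies on a stripe that crosses both compartments, comparable Wg production on each side, and an epithelium whose geometry permits equal staining and imaging. The driver-only discs, unchanged reporter and preserved architecture support each of these properties here.

The assumption most vulnerable to exocyst depletion is geometry, since impaired membrane delivery could shrink apical surfaces and concentrate the signal. Producing a twofold increase would require a conspicuous change in cell shape, however, and would not readily explain fewer puncta in neighbouring cells. Off-target silencing is similarly unlikely to give the same phenotype with two independent hairpins.

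The method also assumes that accumulation reflects retention. Slower degradation could brighten producing cells, but should preserve or increase puncta in their neighbours. Those neighbours also express the hairpins, so reduced uptake could contribute to the loss of puncta. Explaining both observations that way requires additional assumptions, whereas impaired release predicts both and matches the evi control.

The result would therefore be good evidence that Sec6 is needed for efficient Wg secretion from producing cells, with Wg building up when Sec6 is depleted. It would not show that secretion is halved, which surface is affected, or that Sec6 acts directly on Wg carriers or at the same step as Evi. Extracellular staining of unpermeabilized discs, resolved apically and basolaterally, would confirm and locate the defect.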